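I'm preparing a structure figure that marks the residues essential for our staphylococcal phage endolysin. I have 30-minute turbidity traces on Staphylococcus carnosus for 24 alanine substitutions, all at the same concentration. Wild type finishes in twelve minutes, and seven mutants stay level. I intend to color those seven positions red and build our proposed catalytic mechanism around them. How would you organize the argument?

Before calling those residues essential, record the seven mutants beside wild type and enzyme-free cells for three hours or more. Impaired endolysins sometimes wait over an hour, then lyse rapidly and kill about as well as wild type, so your mechanism could rest on dispensable residues.

Fit completed, control-corrected curves to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], where A1 and A2 are the starting and final plateaus, t0 the midpoint and τ the width. Map lag (t0 − 2τ) and maximal rate ((A1 − A2)/(4τ)) in separate panels. Label persistently flat mutants with the time and dose tested.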